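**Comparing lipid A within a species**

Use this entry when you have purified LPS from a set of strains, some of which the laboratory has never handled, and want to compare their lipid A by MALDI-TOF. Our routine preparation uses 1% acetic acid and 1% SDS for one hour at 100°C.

1. Pilot each unfamiliar strain beside a proven one. Success does not always transfer between strains, and too little is known to predict failure from serotype.
2. Silver-stain an SDS-PAGE gel of equal treated and untreated portions, with a 1:10 untreated lane marking about 90% cleavage. This step matters most, because the spectrometer largely misses intact LPS. Follow the ladder, or the intact band for rough LPS.
3. Retain routine conditions wherever that signal disappears, since further hydrolysis only adds damage.
4. Where it persists, increase acid and SDS together to 2%, then 4% if needed. Examine hourly samples through four hours at 100°C to find the mildest effective treatment for the main sample.
5. Following any increase, heat an independent LPS batch in 1 M acetic acid at 100°C for 1.5 to 4 hours. Matching spectra make a preparation artifact less likely.
6. Expose the proven strain to the stronger treatment too, because both acid methods might remove phosphate, aminoarabinose or acyl chains.
7. Record conditions by strain so that readers can judge the comparison.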